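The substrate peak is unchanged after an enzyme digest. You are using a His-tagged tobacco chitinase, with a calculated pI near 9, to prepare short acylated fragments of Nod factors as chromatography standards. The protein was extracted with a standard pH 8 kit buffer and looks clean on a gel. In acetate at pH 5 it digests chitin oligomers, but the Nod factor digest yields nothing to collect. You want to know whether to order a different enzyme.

Keep the enzyme until you have tested a fresh preparation at neutral pH. Good oligomer activity does not show that your conditions permit Nod factor cleavage. Possible obstacles include the acidic assay and instability close to the pI. Their effects have not been separated, so always apply steps 1, 3 and 5 together.

1. Replace the kit buffer with 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, and keep the lysis cold.
2. Wash the nickel resin in that buffer with 20 mM imidazole. Recover the protein in 1.5 resin volumes of buffer with 600 mM imidazole, corrected to pH 7.5.
3. Without delay, add an equal volume of glycerol and lower the pH to 7.0 using 500 mM sodium acetate, pH 4.0. Determine the amount beforehand on protein-free buffer, expecting roughly 0.47 volumes.
4. Measure the concentration on a gel with BSA standards and proceed directly. Strong dilution in the digest replaces dialysis.
5. Combine 0.25 µg/mL enzyme, 60 µM Nod factor, 10 µg/mL BSA and 0.5% DMSO in 100 µL of 25 mM potassium phosphate, pH 7.0. Leave this and a matching empty-vector reaction at 37 °C for 12 hours.
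6. Shake with 100 µL of n-butanol, dry the top layer and take it up in minimal DMSO.
7. Resolve the sample on C18 with 35% acetonitrile containing 40 mM ammonium acetate. Verify lipodisaccharides or other acylated fragments by mass spectrometry before using them as standards.

If the peak remains intact, run a single new preparation at pH 5, 6 and 7. Increase the enzyme while controlling for the extra imidazole, and try another Nod factor, since some resist particular enzymes. The procedure has been shown for only one chitinase and may not be optimal for yours. Related hydrolases do function at pH 5, and a replacement with another pI may need another extraction pH.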